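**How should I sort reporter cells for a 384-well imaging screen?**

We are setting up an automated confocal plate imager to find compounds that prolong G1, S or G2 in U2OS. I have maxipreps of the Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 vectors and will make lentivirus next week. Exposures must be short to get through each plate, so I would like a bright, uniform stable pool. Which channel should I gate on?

Most people would reach for Maroon, because it stays on throughout the cycle. Unfortunately, U2OS cells stably carrying that histone fusion can proliferate poorly, which is a bad starting point for a screen about delays. This has not been widely tested, though you can check it by growing pools with and without the fusion beside parental cells.

I would postpone the virus and drop H1-Maroon1 from the plasmid. Your three phases are readable without it. Make sure your map shows the expected EcoRI sites, then digest, gel-purify, self-ligate and sequence. Add neomycin resistance to that vector and hygromycin resistance to the second, so antibiotics can select double transductants.

At the sorter, use all three remaining channels on an unsynchronized culture at least two days past splitting, and keep cells along the cycling trajectory. Don't chase brightness. The low-Geminin corner with the most Cdt1 and SLBP is rich in quiescent or senescent cells, which would look like G1 arrest even in vehicle wells. Stain a spare culture to locate that corner by its low Ki67 and high p21.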